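A fish immunologist might assume that using one absorbent throughout makes mucus sampling reliable. However, medical wipes that release antibody well lose the immune protein C5, probably by binding it. Consistency simply repeats the loss in every sample.

An aerosol chemist might equally trust tubing and a filter that give steady nicotine readings with cigarettes. With successive heated-tobacco sticks, the readings sink and lag, probably as condensate absorbs nicotine. Both workers rely on materials whose innocence was shown under other circumstances.

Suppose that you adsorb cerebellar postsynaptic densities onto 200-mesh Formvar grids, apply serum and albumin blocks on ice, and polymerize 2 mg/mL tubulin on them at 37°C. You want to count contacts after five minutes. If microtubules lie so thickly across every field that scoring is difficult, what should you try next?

Here too, a support treated under one condition serves under another, where its many weak binding sites may be available. The film may be keeping microtubules, as the wipe probably keeps protein and the sampling path probably keeps nicotine. Because you examine the solid, though, the result errs high, with chance contacts passing as association.

An ice-cold block can leave Formvar sticky at assay temperature. Prewarming in buffer adds no protective coat, so block again warm.

1. Rinse the cold-blocked grids in cold tubulin buffer.
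2. Incubate for 15 minutes at 37°C in 10% goat serum with protease inhibitors at 1:100.
3. Rinse briefly and proceed with tubulin.
4. Include sample-free grids. Unblocked ones should carry microtubules and twice-blocked ones hardly any. If the latter remain crowded, prolong the warm block.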